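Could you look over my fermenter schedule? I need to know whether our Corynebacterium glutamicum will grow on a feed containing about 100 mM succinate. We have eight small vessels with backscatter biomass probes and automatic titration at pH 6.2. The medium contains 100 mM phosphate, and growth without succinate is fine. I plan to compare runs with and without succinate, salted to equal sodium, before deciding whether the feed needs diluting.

That comparison could lead you to dilute a perfectly usable feed. Phosphate that does no harm by itself can make a tolerated acid look strongly inhibitory. The evidence is sparse and may not extend to your organism, so test it directly.

Use your eight vessels for 0, 10, 50 and 100 mM added phosphate buffer, each with and without succinate. Keep enough nutritional phosphate in the base medium throughout. Let the titrators hold pH, and log their additions. Run the set with three independent inocula.

At a fixed time, divide background-corrected biomass with succinate by biomass without it at each buffer level. Fit biomass against succinate, buffer and their interaction. If inhibition grows with phosphate at steady pH, reduce the buffer before diluting the feed.

Leave out the sodium balancing. It adds ionic strength, a possible culprit, without matching that of doubly charged succinate. Calculate I = ½Σcz² from all ion molarities and charges, including titrant, and run a separate sodium chloride control matching succinate's contribution. If an interaction appears, retest succinate with salt replacing the buffer at equal I.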